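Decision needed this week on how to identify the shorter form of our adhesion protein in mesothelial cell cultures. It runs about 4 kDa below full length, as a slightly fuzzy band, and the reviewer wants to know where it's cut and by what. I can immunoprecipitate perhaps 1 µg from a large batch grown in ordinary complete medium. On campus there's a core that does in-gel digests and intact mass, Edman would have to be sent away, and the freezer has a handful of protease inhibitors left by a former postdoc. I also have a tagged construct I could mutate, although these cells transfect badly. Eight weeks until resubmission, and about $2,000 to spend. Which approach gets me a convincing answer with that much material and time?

I'd map the cut by in-gel digestion and LC-MS/MS, and run an inhibitor panel alongside. One microgram is enough for peptide mapping, whereas the fuzziness suggests glycosylation, which would frustrate intact mass.

- In week 1, treat a little sample with PNGase F and blot. If the bands merge, you probably have a glycoform rather than a cleavage product. Also lyse some cells directly in hot SDS buffer to exclude clipping during handling. Antibodies to either end, if available, will show which is missing.
- In weeks 2 to 5, immunoprecipitate with inhibitors present and crosslinked antibody, deglycosylate, and submit both bands. Ask for dimethyl labeling before digestion to mark the true N-terminus, separate trypsin and Glu-C digests, and a semi-specific search. The second enzyme matters because trypsin can disguise a cut after lysine or arginine. You want a terminal peptide unique to the short form, since missing coverage proves little. Look for more than one, as a single band can hide cuts a few residues apart.
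- Meanwhile, compare washed cells in complete and serum-free medium for 24 hours by Western, because serum proteases such as plasmin or possibly a chymotrypsin-like enzyme could be responsible. Test whichever inhibitors you have against vehicle, ideally 10 µg/mL aprotinin, 30 µM fresh chymostatin, 10 to 25 µM GM6001 and 10 µM E-64d. Replace doubtful stocks, and allow 24 to 48 hours for the existing short form to turn over. If the band persists, especially if it sharpens or shifts, try inhibitors in pairs before ruling out a class, since a second protease may still be cutting nearby.
- In weeks 5 to 7, confirm the best candidate with a selective inhibitor, or show that purified enzyme produces the same band.

Get a quote now, but budget roughly $1,200 for the core and the rest for reagents. Keep a third of your material as a backup on PVDF. Edman is a good fallback if the N-terminal end is lost, but cannot locate a C-terminal trim.

I'd make the mutant only once you know the site, using HEK293T cells if they reproduce the cleavage. A mapped site and protease class, with a supported candidate, is realistic in eight weeks.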